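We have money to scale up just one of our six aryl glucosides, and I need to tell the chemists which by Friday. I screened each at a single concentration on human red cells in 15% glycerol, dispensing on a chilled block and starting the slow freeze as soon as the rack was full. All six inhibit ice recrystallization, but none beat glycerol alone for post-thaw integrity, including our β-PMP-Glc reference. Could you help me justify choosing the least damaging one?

Post-thaw integrity depends on exposure before freezing, enough to reverse an additive's effect. At 110 mM, β-PMP-Glc protects after 5–10 minutes at room temperature but lands 10–20 points below control when kept cold. Your ranking could therefore fund the wrong compound.

Rescreen with a timed 10-minute room-temperature hold. Since that window is known for only one compound, also compare 0, 5, 10 and 30 minutes at both temperatures against identically handled glycerol controls. Titrate upward and downward, as halving a dose can turn protection into damage. Shortlist candidates by their best reproducible gain, and check methemoglobin before committing.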